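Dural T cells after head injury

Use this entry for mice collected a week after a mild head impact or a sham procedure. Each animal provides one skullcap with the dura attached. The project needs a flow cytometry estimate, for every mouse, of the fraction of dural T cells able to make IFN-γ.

1. Stimulate the dura whole, before any enzyme touches it. Digesting first reportedly costs considerably more of its scarce cells, making fractions less reliable. Allow four hours at 37°C in serum-containing medium with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A.
2. Only then release the cells for staining, using collagenase D and DNase I for 30 minutes at 37°C.
3. Before a big cohort, check live T cell yields from spare duras handled in each order, because the advantage has been described by just one laboratory, without numbers.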